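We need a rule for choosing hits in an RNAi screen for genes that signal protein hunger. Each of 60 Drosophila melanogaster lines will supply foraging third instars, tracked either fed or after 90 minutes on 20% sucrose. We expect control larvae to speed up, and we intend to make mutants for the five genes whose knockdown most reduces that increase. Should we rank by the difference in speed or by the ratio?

Either ranking could send you after thirst genes. The treatment roughly doubles drinking, and the speed increase largely disappears after 15 minutes on water with no protein, so thirst is its likely driver. Settle what the score means before committing to mutants.

Start with your control line. After the 90 minutes, send half of a batch to water and half to fresh 20% sucrose for 15 minutes, rinsing identically, and track them with equally handled fed larvae. Recovery limited to water means your score probably reflects water balance or sugar load. Recovery in both implicates handling or time, and recovery in neither is a reason to try restoring protein. Repeat this test on shortlisted lines that retain some increase.

Next, give fed and deprived larvae from each line separate 15-minute dye assays for yeast and water. Yeast intake is a reasonable measure of the appetite you care about, and drinking helps reveal lines with altered thirst or generally poor ingestion.

Choose your five from lines that lose the rise in yeast intake while still drinking like controls, and keep speed as a separate phenotype.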